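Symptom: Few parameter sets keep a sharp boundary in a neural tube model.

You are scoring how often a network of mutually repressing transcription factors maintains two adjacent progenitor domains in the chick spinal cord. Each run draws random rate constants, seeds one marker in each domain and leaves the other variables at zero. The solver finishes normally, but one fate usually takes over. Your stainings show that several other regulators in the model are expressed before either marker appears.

Reporting this score could label a sturdy network as fragile. Regulators that the embryo already contains must accumulate from nothing in your runs. During that delay, a target can escape repression and lock in the wrong fate, even when the parameters could maintain the boundary. Small random starting values leave the same delay.

Use the stainings to list the transcripts and proteins present at the starting stage. Isolate their equations in one cell, switch off later inputs, and set the derivatives to zero. Solve again for every parameter set, because each implies different resting levels. Use a root finder with several guesses, since integration may oscillate and there may be multiple solutions. Assign the values wherever those regulators are expressed, then seed the markers. Species that are absent, or whose induction you are testing, stay at zero.

The score can rise severalfold, although the evidence comes from a fly model and may not transfer. Run both starts on identical draws and report both fractions, remembering that a start nearer the target is an easier test.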